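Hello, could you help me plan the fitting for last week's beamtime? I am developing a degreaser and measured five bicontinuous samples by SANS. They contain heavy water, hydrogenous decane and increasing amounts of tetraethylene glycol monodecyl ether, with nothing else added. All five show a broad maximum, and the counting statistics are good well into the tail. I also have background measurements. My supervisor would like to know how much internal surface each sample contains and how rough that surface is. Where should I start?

You can use standard diffuse-interface Porod analysis. I would hesitate if your film contained bulky hydrogenous sugar groups, as in glucosides or rhamnolipids. Those can give extra high-q intensity, probably from the hydrated headgroup layer, making the surface seem larger and smoother than it is. Your only surfactant is an ethoxylate, so that concern does not arise.

Start by subtracting your measured incoherent background. Fit the decay beyond the maximum to I = Kq⁻⁴exp(−q²t²), where t is the roughness, and make the routine check that q⁴exp(q²t²)I levels off over the fitted range.

Next, integrate q²I over q to get the invariant Q, extending the unmeasured ends in the same way for all five curves. The surface per volume is S/V = πφ(1−φ)K/Q, with φ being decane's share of the combined decane and water volume.

If you also want the repeat distance, fit the maximum separately with the Teubner–Strey model. It should shrink as added surfactant creates more surface. With level tails, you can give your supervisor S/V and t with ordinary fitting uncertainties.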